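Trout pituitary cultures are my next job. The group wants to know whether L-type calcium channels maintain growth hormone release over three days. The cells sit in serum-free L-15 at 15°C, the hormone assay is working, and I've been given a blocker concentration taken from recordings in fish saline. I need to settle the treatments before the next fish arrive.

My weak link is assuming that the dose carries over to L-15. Medium can sharply reduce block within minutes, serum or no serum, and underdosed cells would look as though they didn't need the channel. The evidence is slim and comes from other conditions, so I'll check ours.

I'll prepare doses rising to about thirty times the suggested one, then compare fresh saline solutions with L-15 solutions kept for 15 minutes or for three days with cells, both at 15°C. On voltage-clamped cells carrying the channel, I'll calculate percent block as 100 × (1 − current in drug / current in matching drug-free solution).

Whichever dose still blocks strongly on day three must be in my treatment series, even if it turns out to be the original one. Hormone per cell should follow the L-15 block if the current matters. I'll add another blocker, measure prolactin for broad suppression, and try the highest dose on secretory cells that have only related channels.

Without demonstrated block in L-15, a flat hormone response settles nothing.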